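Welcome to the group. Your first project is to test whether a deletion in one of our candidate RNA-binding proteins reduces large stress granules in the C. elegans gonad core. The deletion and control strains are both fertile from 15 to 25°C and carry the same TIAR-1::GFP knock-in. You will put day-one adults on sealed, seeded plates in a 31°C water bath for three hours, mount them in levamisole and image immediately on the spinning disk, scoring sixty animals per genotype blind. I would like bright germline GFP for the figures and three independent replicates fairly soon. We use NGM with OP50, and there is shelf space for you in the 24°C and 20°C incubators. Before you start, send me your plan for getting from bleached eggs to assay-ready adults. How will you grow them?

The 24°C shelf is tempting, since it would save roughly half a day to a day per replicate, and warmth often helps germline transgenes stay expressed. Both strains are fertile there, so sterility is no objection. But the brightness argument applies mainly to transgenes prone to silencing. A knock-in at the endogenous locus is less likely to need that help, and overlapping the replicates would recover most of the time.

What matters more is that growth temperature is part of a heat stress experiment. Going from 24 to 31°C is a seven-degree step, compared with eleven from 20°C, and worms acclimate to the temperature they are raised at. Since 31°C is a fairly mild heat shock, warm-reared controls might form fewer large granules, leaving little for the deletion to reduce. I don't know that this would happen, but neither blinding nor sixty animals would rescue a weak control response, and avoiding the risk costs very little.

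Starvation and age can also change germline granules. Hatching the eggs directly on plentiful food avoids the first, and picking by stage handles any developmental delay in the deletion. Mounting can be stressful too, but you already image immediately and treat both genotypes alike, so I see no reason to alter that.

I'll therefore grow both strains side by side at 20°C, which I'm confident is the safer choice. I'll bleach well-fed mothers kept at that temperature, put the eggs on NGM with OP50 at low density, pick mid-L4s a little over two days later, and assay them 24 hours after that. The three replicates will come from separate bleaches on staggered days and should be imaged within two weeks. In the first, I'll also look at a few unheated controls to confirm that the GFP is bright enough and that heating clearly induces the large granules.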